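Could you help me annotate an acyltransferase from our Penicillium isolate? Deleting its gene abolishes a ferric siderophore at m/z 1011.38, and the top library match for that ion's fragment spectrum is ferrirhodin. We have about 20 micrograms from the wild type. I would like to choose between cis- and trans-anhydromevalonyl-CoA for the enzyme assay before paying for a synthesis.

Establish the product's geometry before ordering, because ferrirhodin and its trans isomer, ferrirubin, fragment similarly while they hold iron. Strip an aliquot with 8-hydroxyquinoline and fragment the protonated ligand at m/z 958.47. Strong internal hydroxyornithine loss (130.074 Da), with all three acyl groups retained, points to the trans substrate. Predominantly stepwise acyl losses (112.052 Da each) point to cis. Use high resolution, since cis also shows a weak loss of 130.063 Da. Few compounds underpin this rule, so check an unclear result against standards.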